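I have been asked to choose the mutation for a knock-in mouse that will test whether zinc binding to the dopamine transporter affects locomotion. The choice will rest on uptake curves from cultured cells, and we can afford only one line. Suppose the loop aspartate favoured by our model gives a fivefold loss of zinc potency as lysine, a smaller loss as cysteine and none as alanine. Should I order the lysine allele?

I could end up with a mouse whose zinc site is intact. In cells expressing the human transporter, lysine and cysteine cut zinc potency severalfold at an alanine-tolerant position that probably lies outside the site. Stable simulations would not reassure me. Results vary between labs, so I will check our aspartate's counterpart in the zinc-bound human structure, expecting well over the 2–2.5 Å of a contact. Meanwhile it stays unassigned. I will hold the order, test alanine at the closest residues, and choose a mutation that removes high-affinity inhibition while preserving expression and transport.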